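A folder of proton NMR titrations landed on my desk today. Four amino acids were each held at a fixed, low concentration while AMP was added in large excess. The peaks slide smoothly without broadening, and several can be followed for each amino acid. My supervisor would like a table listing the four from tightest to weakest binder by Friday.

I could follow one convenient peak per amino acid, but protons on the same molecule can give Kd values different enough to reorder my table. Averaging would not rescue me, since the wildest values often come from tiny or almost straight curves.

First I will fit every resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), with L the AMP concentration. These fits are diagnostic. An amino acid that gives only straight lines cannot be ranked.

Where protons agree, or only the poorly defined curves stray, I will fit them together with one Kd, letting each keep its own δ₀ and Δδmax. That favors the larger, more reliable shifts. My table will rank these shared values and show the individual ones beside them, with bootstrap intervals. If large, saturating shifts conflict, I will check pH, metals and referencing, and list apparent constants by proton.

Then I will rerank with each proton removed in turn. Any order that flips gets labeled probe-dependent, with the proton named. Pooling is unvalidated for amino acid–nucleotide binding, so an order we mean to build on needs a second technique.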